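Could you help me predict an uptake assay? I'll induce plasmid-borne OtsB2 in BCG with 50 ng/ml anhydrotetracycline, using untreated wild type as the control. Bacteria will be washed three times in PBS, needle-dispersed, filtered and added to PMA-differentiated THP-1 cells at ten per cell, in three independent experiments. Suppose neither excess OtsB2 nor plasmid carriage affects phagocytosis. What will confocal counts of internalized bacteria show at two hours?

The inducer is worth following first, because only your OtsB2 culture receives it. At 50 ng/ml, roughly 0.1 µM, anhydrotetracycline is a routine induction dose, below the levels that appreciably inhibit mycobacteria, so it is unlikely to remodel their surface. Most then leaves with the supernatant. Three washes and dilution into the well should cut the free drug by thousands-fold or more. Some will remain in the lipid-rich envelope, but the tiny bacterial volume can deliver very little. Tetracycline effects on mammalian cells generally need around micromolar concentrations and longer exposure, so a change in two-hour uptake is implausible.

The bacteria themselves are lost at several points. Washing removes some cells and loose capsule, needling breaks up clumps, and the filter retains the remaining aggregates. This could bias the dose if one strain clumped much more, but both get the same handling, and setting the ten-to-one ratio after filtration removes differences in recovery. In the well, some bacteria stay suspended, some attach and some enter. Optical sections should separate most attached from internalized bacteria, with similar errors in both groups, and two hours allows negligible replication or digestion.

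Under your assumption, you should see essentially the same uptake for induced and wild-type BCG, both in the percentage of infected macrophages and in bacteria per cell. As a rough guide, expect a substantial minority of cells to contain one to a few bacilli, with variation between THP-1 preparations but no consistent difference between strains.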